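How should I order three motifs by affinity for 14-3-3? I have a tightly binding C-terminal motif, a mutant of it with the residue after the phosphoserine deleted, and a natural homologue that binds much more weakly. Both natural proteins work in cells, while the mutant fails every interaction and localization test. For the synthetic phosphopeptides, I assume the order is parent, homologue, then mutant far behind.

The mutant could well come second. Your cell tests need the serine to be phosphorylated, and the deleted residue can serve the kinase as well as 14-3-3. Looser binding may also expose the phosphate to phosphatases. Together these effects can erase a cellular signal while leaving the fully phosphorylated peptide a respectable ligand.

Take the parent's Kd and multiply it by about 3 to 25. Compare that interval with the homologue's Kd, which could be as much as a hundred times the parent's. If the homologue lies above the interval, predict parent, mutant, homologue. If it lies inside, leave the order open. The interval has been established for very few tails, so it is only a starting guess.

To settle the order, titrate 10 nM of each labelled phosphopeptide with gamma or eta from 1 nM to 100 µM. Separately, compare phosphorylation in brief kinase reactions and on phosphate-affinity gels of cell extracts. Should the mutant match or beat the homologue, its failure needs an explanation beyond affinity.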